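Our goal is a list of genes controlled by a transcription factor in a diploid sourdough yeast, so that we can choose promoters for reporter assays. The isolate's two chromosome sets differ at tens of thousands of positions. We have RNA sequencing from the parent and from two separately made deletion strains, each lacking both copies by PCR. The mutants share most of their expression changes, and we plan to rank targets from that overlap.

Each expression difference reflects the deletion plus whatever else changed in the clone. Taking the overlap removes only changes that do not recur. Loss of heterozygosity (LOH) can recur, because editing provokes it or because only cells carrying it survive the deletion. Thousands of newly homozygous variants could therefore produce reproducible false targets. The frequency of this problem is uncertain, so examine the DNA before ranking anything.

Sequence the genomes of the parent, both nulls, and single-allele and unrelated edits made identically. Two different alleles give alternate reads / total reads near 0.5, so plot that fraction at all parental heterozygous sites and seek runs at 0 or 1, including short ones flanking the deletion. Depth follows dosage, so 2 × window depth / median nuclear depth, over about 500 bases, separates copy-neutral LOH from loss. Comparable LOH in controls implicates editing, whereas a shared tract exclusive to nulls suggests selection.

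If the genomes otherwise match the parent, rank the overlap. If both have large LOH, derive targets from each null versus its own add-back. That list holds for the altered background, and whether the parent can live without the factor stays open.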